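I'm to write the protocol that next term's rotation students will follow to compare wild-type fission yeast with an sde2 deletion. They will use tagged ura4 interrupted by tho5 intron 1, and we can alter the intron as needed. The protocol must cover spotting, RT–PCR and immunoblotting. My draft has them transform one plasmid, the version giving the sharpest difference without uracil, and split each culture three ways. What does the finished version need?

I need to change the transformation step first. The version with the sharpest plate contrast is a weak reporter, and it gives little spliced product even in wild type. My students could do everything correctly and still end up comparing two nearly empty lanes. I will have them run a short series and assign a construct to each assay.

1. They will transform both strains with plasmids whose branchpoint-to-3′-splice-site distances are about 12, 21 and 30 nucleotides. I will leave out 40, where even wild type grows poorly. I won't use 6 as the efficient control, since shortening that far weakens the reporter too.

2. They will grow the transformants with uracil under plasmid selection, then wash the cells, match densities and spot fivefold dilutions at 30°C. Plates without uracil get three days, beside a control plate with uracil. The 30-nucleotide pair supplies the growth comparison.

3. They will also spot on 0.1% 5-fluoroorotic acid and wait five days. I must explain that growth on these plates means poorer splicing.

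4. They will blot the 21-nucleotide pair with equal loading, using wild type with the 12-nucleotide plasmid as a detection control. I should warn them that both strains grow without uracil at 21 nucleotides. Otherwise they may discard the very cultures that show the protein difference best.

5. They will begin RT–PCR with that same intermediate pair. RNA follows the protein trend, though nobody has pinned down the best spacing for it. For quantitative measurements, they can use an exon-junction primer and normalize to another transcript from the same plasmid, with DNase treatment and a control lacking reverse transcriptase.

6. They will compare mutant with wild type only within one construct and write the spacing on every image.

I will put the assignments at the top of the first page: 30 nucleotides for growth, 21 for blots and the first RT–PCR, and 12 to confirm detection.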